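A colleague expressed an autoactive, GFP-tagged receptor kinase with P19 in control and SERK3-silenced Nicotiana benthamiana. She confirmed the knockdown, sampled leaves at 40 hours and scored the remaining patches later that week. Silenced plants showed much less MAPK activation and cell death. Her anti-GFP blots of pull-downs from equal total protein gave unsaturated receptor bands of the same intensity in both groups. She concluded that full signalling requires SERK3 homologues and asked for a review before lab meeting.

Her reading is sound. Experiments like this become ambiguous when silencing the co-receptor also lowers the amount of receptor, as happens with overexpressed SOBIR1 in this host. A weak response could then reflect too few receptors, and she would need dominant-negative co-receptor variants in unsilenced plants, together with phosphorylation per unit of receptor, to separate the explanations.

Here, the receptor bands are equally strong. They came from equal protein inputs, were not saturated and were sampled when MAPK activation was measured. The silenced leaves therefore responded less while holding the same amount of receptor, and she can finish the ordinary knockdown analysis.

First, she should present the SERK3 transcript measurements, normalised to a stable reference gene, so that the audience can see the extent of silencing.

Second, she should divide each phospho-MAPK signal by its loading control and express it relative to the control plants on the same blot.

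Third, she should summarise cell death on one scoring scale. Patches on the same plant are not independent, so each plant should contribute one summary value.

Fourth, she should compare silenced and control plants with a test suited to the data, such as a rank-based test for the death scores, taking account of separate batches. The plot should show individual plants and the size of the difference.

Fifth, she should place the receptor blot beside the response data, since it answers the question of expression at a glance.

Last, she should compare her silencing fragment with related SERK sequences and name any other genes it might target. That determines how narrowly she can assign the effect.

She can then tell the meeting that the silenced SERK3 homologues are needed for full MAPK activation and cell death by this receptor. Whether they phosphorylate it directly is a separate question, and her conclusion does not depend on the answer.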